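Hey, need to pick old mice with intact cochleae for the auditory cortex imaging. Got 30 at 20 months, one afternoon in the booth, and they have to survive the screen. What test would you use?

I'd use DPOAEs under light isoflurane, but passing won't prove a cochlea is intact. Old mice can keep nearly youthful emissions and ABR thresholds despite extensive outer hair cell loss, especially toward the apex, so plan on histology after imaging.

DPOAEs need no electrodes, and old mice wake quickly. At about eight minutes each, you'll need four hours, so have a helper handle induction and recovery.

1. Run two or three young mice beforehand as your reference.
2. Induce at 3% and maintain at 1 to 1.5%, with a 37°C pad and eye ointment. Keep the timing consistent, since isoflurane can reduce emissions.
3. Check the canals for wax, then test f2 at 8, 12, 16, 24 and 32 kHz, with f2/f1 at 1.2 and levels of 65/55 dB SPL. Do both ears if possible, starting opposite your imaging hemisphere.
4. Shortlist mice with emissions at least 6 dB above noise and within about 10 dB of the young ones. Reseat the probe before failing an ear.
5. Recover them in a warm cage until they're walking.

Emissions also miss inner hair cell and nerve damage, so get tone ABR thresholds and wave I amplitudes on the finalists, perhaps at window surgery. If you have no emissions rig, run a short ABR at 8, 16 and 32 kHz instead, because clicks can miss high-frequency loss.

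Afterward, count hair cells from apex to base against young mice of the same strain. Without counts, report "maintained emissions" rather than "intact cochleae."

Check the strain first. Few if any C57BL/6 mice will pass at 20 months, whereas CBA/CaJ mice and their F1 crosses usually fare much better.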